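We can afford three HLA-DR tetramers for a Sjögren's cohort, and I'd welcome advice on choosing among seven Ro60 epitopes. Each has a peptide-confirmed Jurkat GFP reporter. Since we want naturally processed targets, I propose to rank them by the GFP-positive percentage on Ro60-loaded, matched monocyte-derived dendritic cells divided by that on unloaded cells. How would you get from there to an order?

Make sure the denominators are low before spending money on that ranking. Dendritic cells can drive a strong, HLA-DR-dependent response from a Ro60 reporter without any loading. Its ratio could then sit near one, pushing a useful epitope off your order.

Screen all seven reporters on monocytes or PBMCs as well, ideally from the dendritic cell donor, since these may have less background. Load with immune complexes at 2 µg/mL Ro60 and 20 µg/mL anti-Ro60 patient IgG. For every presenter, include no antigen, an unrelated complex and Ro60 with healthy IgG, and test blockade with 10 µg/mL anti-HLA-DR against its isotype.

An epitope qualifies when loading gives a blockable rise above those controls on otherwise quiet cells. Use dendritic cells wherever their baseline allows, and avoid ranking ratios across presenter types, which differ in efficiency. Give no extra credit for firing on unloaded cells, as the ligand behind that signal is unidentified.

Retain any reporter that lacks a quiet presenter and retest it with another matched donor. Then choose your three from the qualifying epitopes.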